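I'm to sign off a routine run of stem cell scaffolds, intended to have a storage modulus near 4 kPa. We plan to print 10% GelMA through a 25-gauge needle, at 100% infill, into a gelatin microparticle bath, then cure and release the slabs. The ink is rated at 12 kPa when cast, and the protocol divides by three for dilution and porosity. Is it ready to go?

That calculation treats something made one way as a small variation on something made another. Estimates built like this inherit the original's makeup, and land too close to it. Vessel-tracing software trained on eye and chick membrane photographs does something similar: it can draw one thick skin vessel as a network of small ones, possibly because the width and texture are unfamiliar.

My familiar object is a solid casting, so 4 kPa will be too high, and we'd credit the cells' behaviour to a stiffness the scaffolds never had.

Bath-printed GelMA can be more than sixteen times softer than cast, probably because embedded particles melt out. Full infill only describes where the needle travels. I'll hold the run and divide by 15–20 instead, giving a rough 0.6–0.8 kPa, possibly less. Then I'll measure three independent print batches after bath removal, beside castings of the same ink at 37 °C, and use that ratio to revise the plan.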